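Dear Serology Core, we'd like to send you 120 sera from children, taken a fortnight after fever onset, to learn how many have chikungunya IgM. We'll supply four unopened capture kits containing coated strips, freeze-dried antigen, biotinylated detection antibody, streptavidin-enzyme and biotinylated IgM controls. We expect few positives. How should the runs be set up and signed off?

Since most wells should be blank, sign-off depends on telling a true blank from a dead assay. A control can make that distinction only for reagents it actually needs, and yours need neither antigen nor detection antibody, because they bind streptavidin themselves. Should either reagent fail, the controls would pass and infected children would be counted as uninfected. The low total would surprise nobody.

We'll therefore release negatives only from runs in which an independently confirmed chikungunya IgM serum reads positive. Each lot will first be screened with 8 to 10 known sera, including negative, weak and strong ones. Every run will then carry the kit controls, a negative serum and a weak, reproducible positive serum. If that positive falls short, we'll reject the run regardless of the insert's criteria and retest the children's sera with working reagents.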